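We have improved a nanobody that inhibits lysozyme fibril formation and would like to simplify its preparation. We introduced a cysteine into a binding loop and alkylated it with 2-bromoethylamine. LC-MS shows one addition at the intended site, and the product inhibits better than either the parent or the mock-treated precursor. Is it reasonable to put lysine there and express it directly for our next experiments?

Yes, make the lysine mutant. Replacing a chemical mimic deserves particular caution when it was made by thiol addition to dehydroalanine, because that route gives a D/L mixture that translation cannot reproduce. Your reagent alkylates sulfur and leaves the alpha carbon intact, so your improved protein already has the L configuration. Lysine is therefore the sensible replacement for this close mimic. Express it, confirm its activity in your usual dilution series alongside the alkylated protein, as you would for any new construct, and carry on with it if they agree.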